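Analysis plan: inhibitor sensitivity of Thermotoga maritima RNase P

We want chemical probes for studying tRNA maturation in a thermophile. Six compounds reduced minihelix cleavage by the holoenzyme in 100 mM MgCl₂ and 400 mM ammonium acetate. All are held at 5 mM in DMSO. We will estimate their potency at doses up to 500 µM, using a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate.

The natural first choice is to dilute the existing stocks and express activity relative to vehicle wells. That requires 10% DMSO (100 × top dose / stock concentration), which will probably slow cleavage substantially, and the normalization would conceal the loss. An RNase P that accepts 30% DMSO with a minihelix at high ionic strength may accept only 2% with a pre-tRNA mimic and fewer ions.

We will therefore settle the solvent before fitting any curves. The approximate limits rest on few bacterial assays, so we will measure our enzyme's initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO with the mimic in its own buffer. A level passes if its rate divided by the solvent-free rate is near one.

If 10% passes, the stocks stay. A 2% limit would require 25 mM stocks. Failing that, we will dissolve fresh solid in PEG 200, aim for 10% final, check solubility and repeat the titration with PEG.

Fits will use the linear phase in the chosen solvent. Every plate will include solvent-free wells, and inhibition will be verified by denaturing gel.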